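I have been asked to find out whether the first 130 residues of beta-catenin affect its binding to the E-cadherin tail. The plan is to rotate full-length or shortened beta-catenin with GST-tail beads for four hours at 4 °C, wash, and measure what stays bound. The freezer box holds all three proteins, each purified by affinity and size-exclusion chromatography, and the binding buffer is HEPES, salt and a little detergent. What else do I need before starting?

In mammalian lysate, I would worry about the truncation being selectively degraded on the rotator and looking like a weak binder. Cold and ordinary cocktails may not stop the proteasome, so every lysate would get MG-132. But these are purified proteins in a defined buffer, with no lysate to supply proteasomes. I can go ahead as planned. I will use equal molar amounts of both constructs, include GST-only beads, and wash identically. Then I will subtract background and compare the fraction of each input that bound.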